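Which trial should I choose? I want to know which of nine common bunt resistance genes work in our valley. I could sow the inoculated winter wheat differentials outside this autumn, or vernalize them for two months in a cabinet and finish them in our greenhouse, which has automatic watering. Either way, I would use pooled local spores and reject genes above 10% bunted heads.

**Best answer:** Your second option predicts outdoor performance from plants that have never lived outdoors. Living things often look more vulnerable in artificial surroundings, which can remove protection or alter development. Staphylococci show the pattern, for unknown reasons: the drug targocil stops their growth in broth, yet much higher doses can fail to prevent its target wall polymer from building up in serum.

The cabinet and greenhouse are your broth, and they risk making serviceable genes look defeated. For bunt, the 10% cutoff really does give different verdicts in the two settings, probably because long, steady cold weakens some resistances.

So sow outside. Apply about 0.75 g of spores per 100 g of seed, and plant into soil at 5–10 °C, using at least two randomized blocks of roughly 140 plants per plot. Repeat next season, and reject only genes that exceed 10% both times. If you also run the greenhouse, treat failures seen only there as unconfirmed.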